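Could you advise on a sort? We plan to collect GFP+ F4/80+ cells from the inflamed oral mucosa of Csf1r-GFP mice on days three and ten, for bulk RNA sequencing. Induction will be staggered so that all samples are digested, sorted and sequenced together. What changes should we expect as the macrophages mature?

Batch effects are the usual worry, but processing everything together takes care of that. I'm more interested in your trusting one gate to capture one cell type as the tissue changes. Lineages share markers, and a pooled profile blends whatever gets through. Pitx3-eGFP, used to sort dopamine neurons, also collects neurons with little dopamine machinery, whose transcripts then pass for those of dopamine cells.

Your "maturation" could likewise be one population replacing another. In infected skin, Ly6G+ cells of probably non-monocyte origin can overtake monocytes after a week, while displaying GFP, F4/80, CD68 and a mononuclear shape. For mucosa that is only a suspicion, but neither those features nor the late date can dismiss it.

Pilot both days with Ly6C and Ly6G, using clone 1A8 rather than anti-Gr-1. If Ly6G+ cells are rare in your gate, carry on. Otherwise, sort them into their own tube, and ideally check them in separate CX3CR1 reporter mice.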